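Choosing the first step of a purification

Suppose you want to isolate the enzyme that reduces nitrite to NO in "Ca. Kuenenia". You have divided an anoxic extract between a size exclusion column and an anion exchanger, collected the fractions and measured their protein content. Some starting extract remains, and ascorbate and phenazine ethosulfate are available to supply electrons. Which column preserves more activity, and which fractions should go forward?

Both decisions depend on detecting weak fractions, so assay them in roomy vials that stand still. A large headspace raises activity, probably by drawing off inhibitory NO. Shaking might be expected to help further, yet it has been observed to lower activity and could make you discard useful fractions. The evidence is limited and the cause unknown. Agitate only if shaken replicates outperform static ones, each corrected with its own enzyme-free blanks.

Prepare anoxic 0.3 mL reactions in 20 mL vials, containing 200 mM phosphate (pH 6.2), 1 mM ascorbate and 0.2 mM phenazine ethosulfate. Include 50 µL of fraction, or starting extract at 20–40 µg protein per mL. Start with 0.5 mM nitrite, seal, and leave at 30 °C in darkness. NO should escape this shallow layer unaided within minutes.

Follow nitrite for two to four hours and subtract the blank from each linear consumption rate. Scale each result to the whole fraction, sum for each column, and divide by the activity loaded. Compare these recoveries and pool the active fractions.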